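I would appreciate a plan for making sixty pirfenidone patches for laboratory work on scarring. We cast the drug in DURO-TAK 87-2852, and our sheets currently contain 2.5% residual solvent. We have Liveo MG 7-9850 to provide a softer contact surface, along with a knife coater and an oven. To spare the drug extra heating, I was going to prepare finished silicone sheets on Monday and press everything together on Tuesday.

Cure the silicone on the matrix itself. Pressing on finished gel makes a weak bond, so the gel may remain behind at removal. The liquid probably anchors better because it wets the acrylic before setting.

First bring your solvent below 1%, since 2.5% risks incomplete cure. Try 80 °C for an hour and measure again. Fix cooled, uniform sheets face up on paper.

Blend the two components 1:1, remove bubbles, and coat within about 30 minutes at 25 °C, using a blade that overhangs the matrix. Aim for 15–20 mg/cm², as 10 mg/cm² is marginal and may delaminate. Give the sheets 20 minutes at 80 °C or 10 minutes at 100 °C. Verify the loading by dividing the mass difference between coated and uncoated discs by their area. Then apply low-density polyethylene liner and cut.

Before making all sixty, peel several from a test surface. Residue means that drying, thickness or cure needs attention. Pirfenidone tolerates this heating, and thickness in this range should barely affect release, but the release evidence is thin, so assay both content and release yourself.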